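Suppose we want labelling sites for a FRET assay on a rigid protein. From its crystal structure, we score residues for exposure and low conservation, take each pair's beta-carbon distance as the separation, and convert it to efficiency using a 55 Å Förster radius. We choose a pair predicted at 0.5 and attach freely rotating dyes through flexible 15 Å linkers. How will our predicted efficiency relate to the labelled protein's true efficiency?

A prediction of 0.5 places the beta carbons 55 Å apart, but transfer depends on the distance between the dyes. Labelling, folding and anisotropy checks could all pass without testing that substitution. Free rotation justifies the usual orientation factor, but it does not centre each dye on its attachment point.

Flexible linkers might seem to average out. However, the protein excludes inward positions, so each dye's mean position lies outward from the surface, by roughly 5 to 10 Å for a 15 Å linker. Exposed sites this far apart usually face away from each other to some degree, so the offsets tend to add. Near the Förster radius, just 5 Å matters: separations of 60, 65 and 70 Å give efficiencies of about 0.37, 0.27 and 0.19. Excursions to shorter distances recover some transfer, but usually too little to cancel the shift. Sites with parallel or converging linkers could stay near or above 0.5.

The prediction will most likely overestimate the true efficiency, which should be roughly 0.2 to 0.4, depending on geometry. Pairs should be selected by modelling each dye's accessible volume and averaging efficiency over those positions. This will often favour beta-carbon distances nearer 40 to 50 Å.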